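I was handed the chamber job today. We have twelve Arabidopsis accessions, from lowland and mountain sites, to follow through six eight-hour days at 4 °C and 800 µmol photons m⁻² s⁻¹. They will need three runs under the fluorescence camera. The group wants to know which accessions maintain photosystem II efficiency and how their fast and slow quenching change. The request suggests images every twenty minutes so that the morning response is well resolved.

My first decision is how often these plants can tolerate being measured. The saturating pulses would add very little light, but going faster than hourly can substantially inhibit chilled plants, perhaps because each pulse floods the electron carriers while carbon fixation and repair are slow. At twenty minutes I might be ranking tolerance of my own camera. I'll start at 60 minutes and resolve the morning response on spare plants.

1. I'll bring the light up in stages, allow a day for acclimation, and record one warm day before cooling.
2. Before each dawn I'll take Fo and Fm, giving Fv/Fm = (Fm − Fo)/Fm.
3. Once an hour in the light I'll take F′ and Fm′, giving ΦPSII = (Fm′ − F′)/Fm′ and NPQ = Fm/Fm′ − 1. Using that morning's Fm means I miss any quenching held overnight.
4. After each hourly reading I'll give two minutes of darkness and one more pulse for Fm″. Most fast quenching relaxes by then, and waiting longer risks stress from the darkness itself.
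5. I'll calculate fast NPQ = Fm/Fm′ − Fm/Fm″ and slow NPQ = Fm/Fm″ − 1. I mustn't label the slow part simply as damage, since it also contains zeaxanthin-related quenching and chloroplast movement.

The hourly limit rests on slim evidence, so I need my own check. Extra plants will get identical cold and light but only the predawn measurement. I'll compare their Fv/Fm with the main set every day, and their ΦPSII once at the finish. If the hourly plants lag, the interval gets longer. I'd agree to twenty minutes only after a full six-day pilot with our pulse settings showed no penalty.

Finally, Col-0 and Ler will go into all three runs as references. I'll estimate run and genotype variance for each trait, and I won't trust rankings where run dominates.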